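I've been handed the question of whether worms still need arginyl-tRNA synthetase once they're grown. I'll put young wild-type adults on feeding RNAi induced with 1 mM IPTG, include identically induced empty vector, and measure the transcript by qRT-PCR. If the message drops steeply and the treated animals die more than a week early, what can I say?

Silencing an essential gene this hard gives me a moment's pause. Severe loss probably outruns whatever protection an animal has, making robust and vulnerable strains look alike. With this very clone, 1 mM makes gcn-2 mutants indistinguishable from wild type, although weaker induction separates them.

But that trouble arises when knockdown serves as a stress for ranking genotypes. I have one genotype, and my aim is to remove the enzyme's function and see whether it's missed. Strong knockdown is the appropriate tool for that, and early death is the informative result.

I could say that adults need the synthetase for a normal lifespan. I'll keep 1 mM and compare RNAi with vector by log-rank test.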